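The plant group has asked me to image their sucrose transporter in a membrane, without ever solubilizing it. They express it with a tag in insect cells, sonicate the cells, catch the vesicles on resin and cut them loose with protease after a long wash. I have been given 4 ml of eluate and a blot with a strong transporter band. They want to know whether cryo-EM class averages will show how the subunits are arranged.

A transporter that barely protrudes from the bilayer needs all the contrast I can get. The blot says nothing about leftover protease, host proteins or small fragments, which probably add background even when I cannot see them individually. Simply concentrating would enrich everything above the filter cutoff.

I will therefore put size exclusion before freezing. Working cold, I will reduce the eluate to 0.5 ml on a 100 kDa filter, spin for 2 minutes at 10,000g, and load a Superose 6 Increase 10/300 equilibrated in elution buffer. The vesicles should emerge unfractionated in the void, around 8.5–9 ml, while anything that enters the beads lags behind. I will bring that pool to about 30 µl and freeze at once, screening supports and blot times.

Support for this step is qualitative and may not carry over to insect membranes. I will save some starting eluate and compare its images and class averages at equal vesicle concentration and similar ice thickness. If recovery is low, I will look for tiny vesicles in later fractions.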